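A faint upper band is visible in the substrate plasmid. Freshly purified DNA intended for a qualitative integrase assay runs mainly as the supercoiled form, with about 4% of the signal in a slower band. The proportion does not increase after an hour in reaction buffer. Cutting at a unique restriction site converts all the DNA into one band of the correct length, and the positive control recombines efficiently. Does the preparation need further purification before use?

No, use it as it is. A slower band at 4% is normal for a good plasmid preparation and is most likely nicked circular DNA, or possibly a little dimer. Both give a single band of the correct length when cut at a unique site. Its stability in buffer argues against nuclease contamination, and your positive control shows that the assay works.

Run a no-integrase lane with the same amount of DNA on each gel so that the existing band isn't mistaken for product. Integrases can also relax supercoiled DNA, so a stronger upper band alone doesn't demonstrate recombination. If your product runs near that position, score it with a restriction digest that gives different fragments for substrate and recombinant.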